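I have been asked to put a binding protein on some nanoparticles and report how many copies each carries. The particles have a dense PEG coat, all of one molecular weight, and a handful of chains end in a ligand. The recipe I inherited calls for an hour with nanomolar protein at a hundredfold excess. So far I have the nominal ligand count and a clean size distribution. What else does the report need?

Quoting the ligand count could overstate loading tenfold. My ligands are probably hidden among chains of their own length, where even streptavidin and biotin can associate at just 10²–10³ M⁻¹s⁻¹. Most particles may carry nothing.

I will remake them with 5 kDa tethers among 3 kDa chains, then raise protein concentration until capture on a ligand-coated surface plateaus. That gives me a saturated reference. Using washed, equally concentrated samples well below the transport limit, I can estimate copies per particle as, at most, ligand count × (background-corrected capture rate/reference rate).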